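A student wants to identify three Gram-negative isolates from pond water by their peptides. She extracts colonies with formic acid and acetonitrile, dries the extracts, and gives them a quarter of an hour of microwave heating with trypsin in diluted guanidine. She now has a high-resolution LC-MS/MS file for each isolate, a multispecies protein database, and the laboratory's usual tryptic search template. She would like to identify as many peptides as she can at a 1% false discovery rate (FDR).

A brief, hot digest of this kind can leave most peptides long and only partly cleaved, often with three or more trypsin sites still intact.

**Question 1. Why might the usual template fail without any warning?**

Such templates generally allow two missed cleavages. Sequences with more are never scored, so even their best spectra go unassigned. The results cannot expose the loss, because every reported peptide necessarily obeys the limit. Allowing five typically gives two to three times as many peptides, a benefit that far outweighs the larger search space. Settling for three can still forfeit about a third.

**Question 2. What should she examine before choosing a limit?**

She should take every fragmented precursor, including the unidentified ones, calculate M = z × (m/z − 1.0073), and draw a histogram. An ion at m/z 950 with charge 4+, for example, has a neutral mass of about 3,796 Da. Thorough digests lie mostly below 3,000 Da, so finding around half above that mark points to incomplete cleavage. High charges support this reading, although an average near 3+ does not rule it out.

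**Question 3. How should she choose and verify the final settings?**

She should begin at five missed cleavages, admit peptides up to about 6,000 Da, and extend the length and charge ranges to fit her precursors. Next, she should compare limits of two through five at 1% FDR, changing nothing else and continuing upward if counts keep growing. The lowest limit near the plateau then serves for all three isolates.

She should confirm that the new matches carry the additional uncut sites and stand well clear of decoy scores. She should also inspect several isotope envelopes, since large ions are more easily assigned the wrong charge. The expected gain comes from a narrow range of samples and may not carry over to protein counts. If her own gain is large, she should work on improving the next digest.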